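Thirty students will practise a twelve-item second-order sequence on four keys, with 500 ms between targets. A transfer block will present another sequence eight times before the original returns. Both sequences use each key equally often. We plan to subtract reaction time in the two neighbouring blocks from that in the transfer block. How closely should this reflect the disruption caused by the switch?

Unequal use of a slow finger is the obvious worry, but the key frequencies are matched. The subtler issue is that each term merges observations made in different states. When unlike contributions are combined, whatever distinguishes a few of them fades. A visual neuron's response to flickering bars, for example, sums many overlapping inputs and hides their individual receptive field shapes.

Here the contributions are cycles. Eye movements indicate that people begin revising their predictions within two or three repetitions of a new sequence, and need a similar interval when the old one returns. Late transfer cycles probably pull one term down, while early return cycles push the other up. Expect an underestimate, of unknown size, which could be mistaken for weak learning.

Measure the initial cost separately from adaptation and recovery. Plot median correct reaction time by cycle, having fixed an early window beforehand. Trials 3 to 26 are a reasonable, unvalidated choice, because the first two targets are unpredictable. Subtract the median of the final training cycles from that window's median. For adaptation, subtract the last 24 transfer trials from the early window, correcting for the same difference in training. Give recovery its own score, and report the whole-block cost alongside.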